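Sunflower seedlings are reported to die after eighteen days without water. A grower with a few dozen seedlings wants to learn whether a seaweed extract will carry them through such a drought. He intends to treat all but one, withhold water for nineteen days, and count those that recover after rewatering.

Suppose each untreated seedling survives independently with probability s. All n behind the report then die with probability (1 − s)^n. Setting this to 0.05 gives the upper limit s = 1 − 0.05^(1/n). If n was one, survival could be 95%, and an extra dry day guarantees nothing.

At s = 0.5, a useless extract leaves about half the treated plants alive, while the lone control dies half the time. That pattern therefore cannot demonstrate protection. He should expect surviving controls, randomize half his seedlings to no treatment, and compare the groups directly.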